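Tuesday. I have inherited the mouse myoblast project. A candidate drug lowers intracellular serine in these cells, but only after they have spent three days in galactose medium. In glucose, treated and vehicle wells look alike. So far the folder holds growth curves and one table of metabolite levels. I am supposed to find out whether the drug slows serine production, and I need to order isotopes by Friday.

My instinct is labeled galactose or glutamine, but galactose enters glycolysis slowly and glutamine barely labels 3-phosphoglycerate (3-PG). I'll order [U-¹³C₆]glucose, because minutes of glucose needn't undo days of adaptation. On day three I'll spike concentrated stock into the existing medium and extract at 10 and 30 minutes. If 3-PG's M+3 fraction is high and similar in both groups, lower phosphoserine and serine labeling with drug points to a downstream block. This approach is lightly tested, and glucose might reverse the defect quickly, so I'll check pools in unpulsed wells too.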